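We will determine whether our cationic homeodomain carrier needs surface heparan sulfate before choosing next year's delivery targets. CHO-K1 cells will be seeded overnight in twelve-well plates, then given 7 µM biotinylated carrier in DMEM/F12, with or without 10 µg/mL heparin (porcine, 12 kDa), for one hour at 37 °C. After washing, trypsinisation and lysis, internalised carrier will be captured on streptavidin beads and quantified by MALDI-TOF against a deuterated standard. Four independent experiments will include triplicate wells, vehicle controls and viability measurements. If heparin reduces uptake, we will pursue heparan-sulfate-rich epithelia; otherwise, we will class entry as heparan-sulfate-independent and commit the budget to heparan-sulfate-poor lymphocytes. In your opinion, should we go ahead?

Your MALDI measurement reports intact biotinylated carrier that survives washing and trypsin. Surface-bound material could mimic uptake, but trypsin should readily digest such a lysine- and arginine-rich protein, and the deuterated standard corrects for capture and ionisation differences. Viability measurements cover gross toxicity. I am more concerned about what the heparin comparison can tell you.

Heparin competes by binding carrier in solution. At 10 µg/mL and 12 kDa, it is about 0.83 µM, against 7 µM carrier, or roughly one chain per eight proteins. If each chain holds two to four homeodomains, as a rough estimate, half to three quarters of the carrier remains free. That could still saturate surface binding, leaving uptake almost unchanged even if entry depends entirely on heparan sulfate. You would then commit the budget to cells the carrier may enter poorly.

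More heparin would fix the shortfall, but leave a second ambiguity. Suppose the carrier never uses heparan sulfate and enters through phospholipids or other anionic surface molecules. Heparin could still reduce uptake by covering its positive charges. Inhibition would therefore show that the carrier binds heparin, without establishing what it needs on the cell.

Removing heparan sulfate from the cells addresses both problems. The CHO derivative pgsD-677 lacks it while retaining chondroitin sulfate, and should suit your existing assay. A large fall in uptake would support dependence. Preserved uptake would suggest that heparan sulfate is dispensable at this dose, although chondroitin sulfate might be substituting, so it would not guarantee entry into lymphocytes.

I am fairly sure the present design carries too much risk of misdirecting the budget. Make one change before going ahead: base the decision on uptake per cell in CHO-K1 versus pgsD-677, in place of the heparin comparison.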